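Two tubes of mouse immune cells, one normal and one lacking the gene for LRRK2, can look identical after staining for that protein. Yet the same flow cytometry stain works on human cells. Mouse cells probably just contain too little to rise above background.

Now consider CORVET, a yeast protein complex that links membranes. Give it artificial vesicles containing the one or two percent of the lipid PI3P customary for a related complex, and it seems dead. Supply ten percent, in the right mixture, and it works. One limit lies in detection and the other in activity, but each turns "not enough" into "none".

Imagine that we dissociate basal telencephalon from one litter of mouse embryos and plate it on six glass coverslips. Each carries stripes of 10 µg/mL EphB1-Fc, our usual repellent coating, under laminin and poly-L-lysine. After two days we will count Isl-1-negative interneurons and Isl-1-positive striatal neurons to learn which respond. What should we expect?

Again a single setting must serve two targets, and the more demanding one risks showing nothing. Interneurons take the place of the human cells or CORVET's relative, so expect clear avoidance. The striatal neurons will be evenly distributed, tempting you to say that they ignore EphB1. As with CORVET, the shortfall is in the stimulus, so brighter staining will not help.

No analogy tells you what more protein does. It is a fact about these neurons that they accumulate on stripes about five times stronger than those that repel interneurons. So run 50 µg/mL with 80 µg/mL clustering antibody alongside 10 with 30, adding matched Fc-only coverslips for both. At the high dose, expect interneurons between the stripes and most striatal neurons on them.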